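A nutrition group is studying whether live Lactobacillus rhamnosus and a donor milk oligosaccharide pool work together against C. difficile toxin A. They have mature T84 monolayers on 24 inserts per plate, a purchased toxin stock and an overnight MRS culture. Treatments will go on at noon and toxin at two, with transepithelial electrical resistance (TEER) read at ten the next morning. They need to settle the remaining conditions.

Start near 10⁵ cfu/mL and titrate tenfold from 10³ to 10⁸, with toxin present, both with and without oligosaccharides.

The reason lies in how the final reading arises. Overnight, oligosaccharides can carry a small inoculum to roughly 10⁸–10⁹ cfu/mL. A large inoculum gets there unaided, so that advantage disappears. Excess bacteria also deepen toxin damage. Synergy can thus vanish above 10⁷, although growth alone does not explain protection.

Since this harm requires toxin, toxin-free TEER cannot expose it. Since protective cultures ferment sugars, pH 5 does not disqualify a dose.

To isolate the joint effect, first remove differences in baseline by taking R = final TEER/baseline TEER. Wash the bacteria, because MRS itself protects, and use 20% MRS plus toxin as the reference. Scaling gives P = 100 × (R_test − R_toxin)/(R_reference − R_toxin).

Additive effects would give P_pair = P_bacteria + P_oligosaccharides, so select the inoculum with the greatest excess over that sum. The suggested starting density rests on limited work with one strain and cell line, so verify your peak with fresh cultures.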